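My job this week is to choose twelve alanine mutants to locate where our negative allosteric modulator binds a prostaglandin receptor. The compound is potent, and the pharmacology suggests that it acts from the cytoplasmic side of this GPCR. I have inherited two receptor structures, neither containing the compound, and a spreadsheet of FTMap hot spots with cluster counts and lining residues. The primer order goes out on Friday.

If I exclude the true pocket now, all twelve mutants are wasted. Filtering the spreadsheet at 16 clusters could do that, because this benchmark comes from soluble proteins, and potent GPCR modulators can occupy hot spots scoring in single digits.

I'll take each structure's three best FTMap hot spots, add cavities that reach that level once adjacent spots are summed, and include FTSite's first three predictions. Then I'll spread the mutations over residues lining the cytoplasmic candidates. Since my structures lack the compound, the real site could still be hidden.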